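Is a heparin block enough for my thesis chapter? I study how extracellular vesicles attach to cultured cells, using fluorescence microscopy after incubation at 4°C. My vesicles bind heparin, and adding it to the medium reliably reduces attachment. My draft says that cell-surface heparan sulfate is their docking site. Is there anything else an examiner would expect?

An examiner should ask what happens when you remove it. Heparin's heavier sulfation lets it interfere with many interactions, and the native polymer may actually be a barrier. Fibroblast vesicles can attach about twice as well after either they or their recipient fibroblasts lose it. This is not a universal finding, so test your own combination.

Design the imaging to capture a several-fold increase. Adjust gain using an enzyme-treated trial sample, with a linear response between one tenth and five times control.

For cells, start with heparinases I and III at 1.2 and 0.6 milliunits/mL for one hour at 37°C. For vesicles, halve both doses, leave overnight at room temperature, repurify by size exclusion, and match particle numbers. Process mocks identically. Confirm removal by cell staining and vesicle ELISA, then repeat your cold assay.

Using signal per nucleus, t-test ln(treated/mock) from independent experiments against zero, and exponentiate the mean for fold change. Keep your sentence if digesting the cells lowers binding. If binding rises, write that heparan sulfate restricts attachment.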